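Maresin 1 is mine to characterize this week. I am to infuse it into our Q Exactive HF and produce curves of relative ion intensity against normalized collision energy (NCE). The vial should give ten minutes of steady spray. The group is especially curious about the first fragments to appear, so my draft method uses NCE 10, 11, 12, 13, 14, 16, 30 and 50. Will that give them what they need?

That draft would probably draw the whole rise from just two informative points. On this instrument, lipid mediators often give almost unchanging relative intensities below about NCE 18, so my first six settings could amount to one spectrum. I have enough spray for a two-minute sweep, so I will cover 10 to 60 in unit steps, with about 16 scans each, and plot each ion's share of its scan's summed intensity. If the traces start flat, I will report measurements for that stretch and use fitted values only beyond it.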